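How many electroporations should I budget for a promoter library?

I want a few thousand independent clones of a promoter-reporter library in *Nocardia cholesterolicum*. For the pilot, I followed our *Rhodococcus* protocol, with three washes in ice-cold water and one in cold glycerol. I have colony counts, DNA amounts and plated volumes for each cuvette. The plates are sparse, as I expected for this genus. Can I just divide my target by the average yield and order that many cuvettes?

That division could greatly overstate the cuvettes you need, because your pilot may reflect the washes more than the organism. Ice-cold washing can make this species clump, even though it suits a relative. Clumps probably keep DNA from the inner cells and make the pulse uneven. Room-temperature washing can give less clumping and many more transformants, so settle this before scaling up.

1. Divide an unchilled culture in two. Give each half three water washes and one 10% glycerol wash, cold for one half and at room temperature for the other.
2. Compare dispersion under a microscope, match the densities, and ice both finished suspensions equally.
3. Pulse promptly with identical DNA and settings, including no-DNA controls.
4. Calculate efficiency as colonies / (µg DNA × fraction plated).
5. Using the better preparation, estimate cuvettes as target clones / (efficiency × µg DNA per cuvette).

Repeat with independent cultures before ordering, since the evidence comes from one strain and supports no dependable fold gain. Yields may remain modest enough that you need a smaller library.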